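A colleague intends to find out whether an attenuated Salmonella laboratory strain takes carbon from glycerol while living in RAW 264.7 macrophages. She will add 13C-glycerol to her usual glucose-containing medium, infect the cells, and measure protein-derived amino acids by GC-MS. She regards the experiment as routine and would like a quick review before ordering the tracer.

Most people would start as she does, by adding tracer to the medium their cells like. A negative result would be hard to interpret, however. In Listeria-infected J774A.1 macrophages, as little as 2.5 mM glucose leaves both partners' amino acids without glycerol label, although those bacteria use glycerol in glucose-free medium. Whether her Salmonella system behaves likewise is an open question.

She should grow the cells normally, then label parallel infections for six hours with 20 mM 13C-glycerol, one arm with her intended glucose concentration and one without. An unlabelled control supplies the baseline. She should separate host from bacterial protein and compare alanine and aspartate enrichment, host viability and bacterial counts. A difference would reveal an effect of glucose without explaining it.

If neither arm labels, she should check the tracer, assay and cell health, since interference would still be possible. If the bacteria label adequately with glucose, she should keep it. If they label only without it and viability holds, she should withdraw it briefly and report glycerol use in glucose-deprived cells.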